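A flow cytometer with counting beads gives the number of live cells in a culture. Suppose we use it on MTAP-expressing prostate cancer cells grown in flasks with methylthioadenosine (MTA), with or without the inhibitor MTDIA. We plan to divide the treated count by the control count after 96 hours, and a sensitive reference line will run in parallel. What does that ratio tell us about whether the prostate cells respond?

Take a simple model in which controls grow at rate g, while treated cells keep that rate until time L and then grow at g − d. From equal starting numbers, the treated-to-control ratio is R = 1 until L, and R = exp[−d(t − L)] afterward.

Thus R = 1 fits both a resistant line, with d = 0, and a sensitive line counted before L. Precise bead counts cannot separate them. Nor can the reference line, which has its own L.

This ambiguity matters in practice. With added MTA, prostate lines look resistant to MTDIA at four to six days but respond at nanomolar doses by day 12. Without it, they stay insensitive.

The design must therefore supply MTA and extend t. Prepare triplicate flasks with vehicle, 100 nM MTDIA, 20 µM MTA, and both. Refresh medium and compounds every 48 hours, and count and expand the cultures every four days. Calculate R as total live cells with both compounds divided by the total with MTA alone. Make the call on day 12, scoring R clearly below 1 as a response.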